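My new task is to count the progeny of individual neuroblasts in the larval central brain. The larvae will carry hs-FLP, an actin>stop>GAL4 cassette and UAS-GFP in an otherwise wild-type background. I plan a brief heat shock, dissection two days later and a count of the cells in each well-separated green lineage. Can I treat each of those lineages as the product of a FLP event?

Green neuroblast lineages in this tissue do make me pause, because MARCM gives false clones here. In that design, cells stay dark only while tub-GAL80 is expressed. Larval central brain neuroblasts can stop expressing it with the transgene intact, and then a whole lineage lights up without recombination.

My genotype, though, contains no GAL80. These cells are dark because a stop cassette sits between the actin promoter and GAL4, and they turn green when FLP cuts it out. There is no repressor whose expression could lapse. Even if hs-FLP leaks, the resulting clone is still a FLP event, although it need not date from the shock. Nor am I inferring a homozygous mutant genotype from the label, so an independent genotype marker would have nothing to tell me.

I'll run this as an ordinary flip-out experiment. I will keep the shock short enough for sparse labeling, identify each neuroblast with Deadpan, count its green progeny through a confocal stack and record each isolated lineage as a FLP-induced clone.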